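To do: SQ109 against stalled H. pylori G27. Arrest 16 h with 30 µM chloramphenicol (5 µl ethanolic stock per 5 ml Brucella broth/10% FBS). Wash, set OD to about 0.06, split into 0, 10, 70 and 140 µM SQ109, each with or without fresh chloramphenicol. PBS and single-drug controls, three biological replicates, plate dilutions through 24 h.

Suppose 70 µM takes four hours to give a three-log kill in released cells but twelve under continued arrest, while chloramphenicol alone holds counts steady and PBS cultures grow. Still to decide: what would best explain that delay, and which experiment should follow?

Chloramphenicol alone holds counts steady, so it is bacteriostatic here, and growth in PBS controls shows that the cells can recover. Both arms share the 16 h pretreatment and starting density, so the delay follows from keeping the arrest in place.

Could the ethanol contribute? Adding 5 µl to 5 ml gives 0.1%, far below the percent-level concentrations generally needed to inhibit bacteria. The chloramphenicol-only culture carries the same amount without losing viability, and solvent toxicity would tend to hasten death, whereas killing here is slower. Ethanol is not a credible explanation.

Released cells resume protein synthesis and envelope growth, and they die about three times sooner. Arrested cells still reach a three-log kill, so active translation speeds killing but is not essential for it. This would fit membrane damage that growing cells tolerate poorly, or a target whose inhibition matters most during envelope assembly. Counts alone cannot separate a need for translation from a need for growth generally.

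The best explanation is that stalled cells are partly tolerant of SQ109 because their biosynthesis is reduced. Next, repeat the 70 µM time course with growth stopped by a different means, such as nutrient limitation at matched serum and pH, alongside chloramphenicol-arrested and released cells. Measure propidium iodide entry with the counts to see whether membrane damage is also postponed. A similar delay under both arrests would point to general growth dependence, while a delay only with chloramphenicol would point to translation or a drug-specific interaction.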